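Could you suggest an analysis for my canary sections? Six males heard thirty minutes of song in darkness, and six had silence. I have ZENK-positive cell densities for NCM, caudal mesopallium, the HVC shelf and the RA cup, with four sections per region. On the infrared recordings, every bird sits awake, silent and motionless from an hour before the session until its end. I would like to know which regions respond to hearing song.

Most people would start by comparing the playback group with the silent group region by region, and here that is the right analysis. It goes wrong when song provokes hopping, as it can even in darkness, because movement induces ZENK near the song nuclei and inflates the apparent auditory map. Your birds stayed motionless both before and during the session, so keep all twelve. There is no movement effect to adjust for.

Confirm that outlines and counting thresholds were applied consistently and blind to treatment, with the shelf and cup kept distinct from HVC and RA. Average the four sections to give one density per region per bird. Then compare the six listeners with the six controls using Welch's t test, logging the densities if their spread grows with the mean, and apply a Holm correction across the four regions.

Plot every bird and report each difference with its confidence interval. You can call regions with reliably higher expression in listeners hearing-responsive. With six per group, a nonsignificant region could still have a weak response.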